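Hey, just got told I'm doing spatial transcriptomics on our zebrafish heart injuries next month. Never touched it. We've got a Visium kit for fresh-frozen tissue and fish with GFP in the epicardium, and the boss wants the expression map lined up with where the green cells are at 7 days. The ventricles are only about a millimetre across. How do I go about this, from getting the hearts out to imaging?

I'd put several hearts in each block and locate the epicardium with an anti-GFP antibody, because native GFP is unlikely to survive thawing and Visium's methanol fixation. Check your kit first: you need the poly(A) capture version, since the standard probe sets are for human and mouse.

1. Euthanise at 7 days, remove the hearts by the outflow tract to spare the epicardium, and rinse in cold RNase-free PBS. Photograph the GFP and wound under a stereoscope.
2. Blot and arrange four to six hearts in OCT at the same depth, within the 6.5 mm capture square, oriented so sections cross both wound and healthy muscle. Include uninjured controls, and freeze in chilled isopentane within minutes.
3. Cut 10 µm sections at about -20°C. Check spare sections for the wound and for a RIN of at least 7.
4. Run the tissue optimisation slide, bought separately, testing roughly 3 to 30 minutes of permeabilisation with your intended stain.
5. Mount sections on the chilled capture areas. Save the neighbouring ones on ordinary slides and fix them immediately in 4% paraformaldehyde.
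6. Follow 10x's methanol fixation and immunofluorescence protocol with anti-GFP, DAPI and RNase inhibitor. Image the tissue and fiducial frame before permeabilising, then align in Loupe Browser and Space Ranger.

Rehearse the staining on spare hearts now, since soluble GFP can wash out before the antibody sees it. If it's poor, use H&E on the Visium section and overlay anti-GFP images from the fixed neighbours. If those are smeared too, stain them for an epicardial marker such as Aldh1a2, remembering that it also marks injured endocardium.

Add the GFP sequence to your zebrafish reference so its transcripts give you an independent map, alongside tcf21 and tbx18. And warn your boss that spots are 55 µm wide and 100 µm apart, so you'll get at most about 80 per ventricle section, with epicardium mixed with neighbouring cells.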